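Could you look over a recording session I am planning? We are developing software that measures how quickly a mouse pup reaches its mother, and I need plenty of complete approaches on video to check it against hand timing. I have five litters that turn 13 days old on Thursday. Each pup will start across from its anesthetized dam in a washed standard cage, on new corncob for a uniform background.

The new corncob is what I would change. On a wholly unfamiliar floor, most pups this age may freeze even with their mother there to smell, leaving you few approaches to time. Save soiled bedding from each litter's home cage, stir 30 cc into 100 cc of clean corncob, and spread it evenly so that no patch attracts the pup. Clean and dry the cage between pups, then lay another portion of that litter's mixture. This ratio is only a working starting point, so confirm that pups from several litters set off before filming the rest.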